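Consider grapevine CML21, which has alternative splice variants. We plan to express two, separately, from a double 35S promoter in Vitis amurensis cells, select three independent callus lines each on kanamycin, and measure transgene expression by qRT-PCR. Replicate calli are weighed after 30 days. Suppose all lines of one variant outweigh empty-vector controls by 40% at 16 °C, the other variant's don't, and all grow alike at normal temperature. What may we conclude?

Your balance responds to tissue mass, including water. For water alone to explain a 40% gain, the calli would have to become markedly more hydrated, only in the cold and only with one variant. That is less likely than extra growth, and drying a subset would tell you which it is. If the variant did nothing, you would expect its lines to scatter around the empty-vector controls. Insertion effects or variation arising in culture could produce one vigorous line, but are unlikely to produce three that all excel only at 16 °C.

A strongly expressed transgene could also silence or shift the native CML21 transcripts. To explain your result, this would need to happen consistently in all three lines of one variant and in none of the other, although the two share much of their sequence and the same promoter. Cosuppression usually varies between lines and knocks down the transgene too, which your qRT-PCR would reveal. With good expression, it is an unlikely explanation. Subtler feedback on the native gene would be part of how the variant acts and would not undo the finding.

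The negative result needs slightly more care, because poor expression could hide an effect. Your qRT-PCR addresses this at the transcript level, although the two proteins could still accumulate differently. That limits claims about their intrinsic activities, but leaves the comparison of constructs intact.

Provided both transgenes are expressed at broadly comparable levels, you may conclude that overexpressing the first variant improves V. amurensis callus biomass accumulation at 16 °C, while overexpressing the second does not detectably do so. Equal growth at normal temperature argues against general vigour, so this supports a variant-specific benefit under mild cold stress. It does not establish that the native variant is required for cold tolerance, or that whole vines would better withstand chilling or frost.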